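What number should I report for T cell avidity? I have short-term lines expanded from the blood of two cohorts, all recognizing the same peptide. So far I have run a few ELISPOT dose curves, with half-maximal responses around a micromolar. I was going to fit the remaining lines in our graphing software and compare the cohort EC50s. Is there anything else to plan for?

The curve from a polyclonal line is the sum of its clones' curves, so a sensitive minority can transform the bottom while leaving the middle almost untouched. Try plotting R = f × C/(C + K1) + (1 − f) × C/(C + K2), where C is peptide concentration, f is the sensitive fraction, and K1 and K2 are the two midpoints. Set K1 to 1 nM and K2 to 1,000 nM. Raising f from zero to 0.1 moves the EC50 only to 800 nM, but the dose for a 5% response goes from about 50 nM to about 1 nM.

To catch that tail, measure how far down each line keeps responding.

First, match the lines for expansion and check that they hold similar proportions of specific cells. Seed around 30,000 cells per well in duplicate, adding more if a few percent of maximum would be undetectable. Leave several wells peptide-free.

Next, dilute all the way to 10 pM. You could use 10, 3 and 1 µM, then 300, 100, 30, 10 and 1 nM, then 100 and 10 pM. Add lower doses if your pilots stay positive.

Before seeing the counts, declare your main readout to be the smallest concentration giving at least twofold background, without subtracting first. It helps to insist on roughly five surplus spots and on the doses just above being positive too. Run a Mann–Whitney test on those values, giving equal rank to lines positive at the floor. Report EC50 alongside, and look at the unfitted points.

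Then challenge any difference. A line with double the response gains about twofold in endpoint for free, and a cleaner blank also helps. You want similar blanks and a tail that is still there after normalizing to the top response.

Finally, rerun some lines and, if you can, titrate tetramer to the last concentration staining twice as many cells as its control. Those checks matter because the evidence is thin and some antigens may show no tail. If your curves just shift in parallel, EC50 is fine.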